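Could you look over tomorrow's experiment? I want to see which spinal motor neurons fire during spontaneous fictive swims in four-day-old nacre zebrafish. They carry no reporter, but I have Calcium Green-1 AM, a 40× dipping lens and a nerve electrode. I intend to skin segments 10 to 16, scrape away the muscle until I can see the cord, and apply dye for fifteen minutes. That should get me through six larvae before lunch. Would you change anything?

Your map could miss motor neurons and count interneurons in their place. Dye probably enters through motor axons in the muscle, so scraping risks cutting that route while opening the cord to indiscriminate labeling. Under tricaine, peel the skin from both sides and stop there. Give the intact muscle a full hour in about 40 µM dye, shielded from light, then wash well. Fifteen minutes may leave somata faint. Most nearby motor neurons should load, with few sensory cells. Evidence for this selectivity is limited, so check it using Rhod-2 AM in fish with GFP motor neurons.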